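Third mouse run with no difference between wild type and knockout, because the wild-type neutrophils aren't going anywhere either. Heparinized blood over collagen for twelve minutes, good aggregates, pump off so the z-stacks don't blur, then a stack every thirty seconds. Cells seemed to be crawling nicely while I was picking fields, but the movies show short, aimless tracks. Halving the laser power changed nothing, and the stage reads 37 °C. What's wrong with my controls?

My best bet is that switching the pump off stalls them, since they crawled while you picked fields, presumably under flow. Human neutrophils slow and lose their upstream bias when flow stops, probably because flowing blood keeps aggregates growing and draws their attractants into trails. The same could hide your genotype difference, but needs checking in mouse blood.

1. Test one wild-type channel with five minutes each of flow on, off and on again, imaging a single plane with identical settings. If crawling fades and recovers, you have your answer. Include a continuously perfused channel, since recovery may be incomplete.
2. If flow makes no difference, check an unilluminated field. Moving cells there would implicate the stacks, although your laser test makes that less likely.
3. If cells stall everywhere despite flow, suspect ageing or clotting blood. Use it within an hour, look for fibrin, and try hirudin, since heparin can interfere with selectins, Mac-1 and chemokines.

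For the real comparison, keep whole blood flowing at around 100 s⁻¹, as buffer may stall them too. One plane, or three closely spaced slices, every 10 to 15 seconds is enough for tracking. Short exposures limit blur, and a syringe pump with stiff tubing reduces wobble. If blood volume is limiting, use a narrower channel or start recording earlier.

Alternate which genotype runs first, and treat the three existing runs as inconclusive about the knockout.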